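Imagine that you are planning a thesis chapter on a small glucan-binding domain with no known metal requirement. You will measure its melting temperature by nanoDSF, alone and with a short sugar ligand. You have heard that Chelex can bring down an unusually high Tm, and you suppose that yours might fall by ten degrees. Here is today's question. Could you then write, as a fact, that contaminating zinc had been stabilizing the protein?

Report the drop as a fact, and offer stray metal as its likely explanation. Call zinc only a candidate. Why so? Anything that prefers the folded state raises Tm, and surface histidines and carboxylates can collect metal from reagents. Zinc can turn up in crystals when nobody added it. But a different metal could be responsible, and resin could lower Tm by changing your buffer or your protein.

Let's see how you earn a stronger sentence. Melting only the original stock would conceal the whole effect, so set aside half of your protein and half of your sugar for comparison. Wash the Chelex and, since it starts out alkaline, equilibrate it in assay buffer until the pH is steady. Treat the other halves and the buffer, each on its own. Try roughly 50 mg per mL with an hour's gentle mixing. Then remove the beads, work in metal-free plastic, and confirm pH and protein concentration.

Now melt both preparations, each with and without its corresponding sugar stock. Do it in triplicate, at the same concentration and heating rate, for every pH in your chapter. Untreated Tm minus treated Tm gives the treatment effect. Treated Tm with sugar minus treated Tm alone gives the ligand shift.

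Next comes the part that matters most for your claim. When the drop exceeds your scatter, melt untreated protein in about 1 mM pH-matched EDTA, and treated protein with about one equivalent of zinc. You are looking for a similar fall in the first and recovery in the second. Should either fail, look into other metals, pH and damage. And notice that recovery shows zinc can stabilize the domain, without identifying what was originally bound.

With both controls in agreement, use the treated baseline, state the treatment, mark the original value "as purified", and write that the results support stabilization by a stray metal.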